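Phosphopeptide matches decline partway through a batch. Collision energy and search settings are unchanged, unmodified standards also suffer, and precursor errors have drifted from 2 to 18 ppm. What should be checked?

Check the mass calibration first. An 18 ppm error reaches or exceeds typical search tolerances, and the affected standards point away from phosphopeptide chemistry.

Plot signed mass error against injection order, and check a background ion such as polysiloxane at m/z 445.1200. If it moves by the same amount, the mass axis has shifted. The likely causes, in order, are these:

- The calibration has drifted, often with temperature, which typically gives a gradual trend. Check the room and cooling logs, let things stabilise, then recalibrate.
- Lock mass or internal calibration has failed, which tends to give a step or erratic errors. Check the correction in the scan headers and restore the reference signal.
- Ion populations are excessive, which is likelier if errors track intensity. Check loading, AGC settings and spray stability.

Pause the queue and resume once a standard is within about 3 ppm with its usual identification count. If accuracy returns but counts do not, check the column, emitter and source cleanliness. If calibration fails or drifts again quickly, call service with the vacuum and temperature logs.

The existing files are probably recoverable. Search with precursor and high-resolution fragment tolerances of about 40 to 50 ppm and mass recalibration enabled, as in MSFragger. Widen the quantification window too unless it uses corrected masses, and reinject only samples that remain poor.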